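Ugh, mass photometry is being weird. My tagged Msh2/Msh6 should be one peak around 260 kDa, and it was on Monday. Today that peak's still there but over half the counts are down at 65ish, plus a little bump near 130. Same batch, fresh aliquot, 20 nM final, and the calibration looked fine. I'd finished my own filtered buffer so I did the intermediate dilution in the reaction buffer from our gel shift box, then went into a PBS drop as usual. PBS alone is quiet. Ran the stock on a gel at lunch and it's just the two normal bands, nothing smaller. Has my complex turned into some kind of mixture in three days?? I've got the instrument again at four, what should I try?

Your complex is very probably fine, and the newcomer looks like BSA from the gel shift buffer. BSA is 66 kDa with a small dimer population near 133 kDa. A typical 0.1 mg/mL is 1.5 µM, so it can outnumber your protein even after dilution into the drop. Neither your PBS blank nor your stock gel included that buffer.

Check the recipe and filter some fresh buffer of your own, then run these at four:

- Add gel shift buffer alone to a PBS drop at the same dilution as before. Peaks near 65 and 130 kDa settle it.
- Dilute the same Msh2/Msh6 aliquot in your own buffer and measure at 20 nM. You should get Monday's single peak back.

Make the intermediate dilution just before measuring, in a low-binding tube, since you'll lose more to the plastic without carrier.

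Dissociation would give subunits at roughly 105 and 140 to 160 kDa, depending on species and tags, so it wouldn't explain 65. If that peak survives in your own buffer, blank that too, then try another aliquot with fresh tubes and tips.

If you want to measure under gel shift conditions later, make up that buffer without BSA or competitor DNA, and keep glycerol and detergent low to limit background.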